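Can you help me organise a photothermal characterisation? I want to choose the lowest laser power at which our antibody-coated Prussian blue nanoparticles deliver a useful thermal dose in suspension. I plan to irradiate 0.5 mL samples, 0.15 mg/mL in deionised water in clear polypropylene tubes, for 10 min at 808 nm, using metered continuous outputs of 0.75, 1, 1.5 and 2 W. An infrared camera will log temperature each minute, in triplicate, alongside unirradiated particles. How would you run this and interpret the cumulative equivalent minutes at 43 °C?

Could the water or tube supply much of the heating? Water absorbs only about 2% per centimetre at 808 nm, and clear polypropylene very little. Allowing for heat loss, that means roughly a few degrees at 2 W, far short of 43 °C from room temperature. Prussian blue at your concentration should absorb much of the beam and give rises of tens of degrees, so the particles will dominate.

Keep the starting temperature, spot size and tube position constant, disperse each fresh sample, and aim the camera at the liquid surface. For each replicate, sum the interval in minutes multiplied by R^(43 − T), using R = 0.5 at or above 43 °C and 0.25 below. Ten minutes at 43, 45 and 47 °C give 10, 40 and 160 equivalent minutes, so plot dose logarithmically. Unirradiated samples should score essentially zero.

Set your target beforehand, with 240 equivalent minutes a conventional ablation benchmark, and choose the lowest power at which all three replicates exceed it.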